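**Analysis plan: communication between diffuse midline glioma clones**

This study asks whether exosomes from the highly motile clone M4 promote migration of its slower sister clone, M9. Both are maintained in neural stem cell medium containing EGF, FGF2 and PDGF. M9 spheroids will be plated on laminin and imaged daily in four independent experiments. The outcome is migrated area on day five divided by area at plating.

M9's own exosomes and the growth factors could conceal a response to simple addition. Every experiment will therefore include DMSO-matched groups receiving vehicle with liposomes (A), vehicle with M4 exosomes (B), GW4869 with liposomes (C), and GW4869 with M4 exosomes (D). The inhibitor dose must lower vesicle release per cell while preserving viability for five days.

The primary contrast is rescue, D − C. We will test unmasking across experiments as (D − C) − (B − A). Rescue alone will be interpreted as support for migration when M9's own secretion is reduced.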